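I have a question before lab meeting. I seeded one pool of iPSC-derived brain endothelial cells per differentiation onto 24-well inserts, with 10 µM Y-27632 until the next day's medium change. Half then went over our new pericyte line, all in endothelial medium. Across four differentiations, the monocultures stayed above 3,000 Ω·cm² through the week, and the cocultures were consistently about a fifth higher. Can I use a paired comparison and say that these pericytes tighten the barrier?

Your controls received ROCK inhibitor at seeding and stayed tight all week. Pericyte gains mislead when cells are plated without it, because the baseline can drop by about half and coculture simply restores it. Your protocol already prevents that, so go ahead.

Average replicate inserts, subtract the monoculture peak from the coculture peak within each differentiation, and present the mean of the four differences with its confidence interval and the full curves. If the interval excludes zero, you can say that these pericytes increase paracellular tightness in your endothelial line.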